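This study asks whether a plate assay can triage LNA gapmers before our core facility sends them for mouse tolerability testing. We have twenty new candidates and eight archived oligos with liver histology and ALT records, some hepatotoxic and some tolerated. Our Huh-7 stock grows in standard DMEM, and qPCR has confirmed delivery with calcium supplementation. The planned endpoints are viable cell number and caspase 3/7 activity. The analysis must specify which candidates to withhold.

**Primary condition.** Calls will come from cells exposed in DMEM without glucose, supplemented with 10% FBS, 10 mM galactose and 9 mM CaCl₂. Standard DMEM risks false negatives because glycolytic ATP lets hepatoma cells withstand mitochondrial damage. Calcium-matched glucose wells will serve as a comparator.

**Exposure.** Dilution series will reach 2.5 µM. We will sample one toxic and one tolerated archived oligo daily between 48 and 120 hours, then fix the readout time and cutoffs where they differ most.

**Calculation.** Each endpoint will be expressed as (treated − blank)/(oligo-free − blank) within one medium, because galactose itself alters growth. We will reject runs with overlapping controls or unhealthy untreated galactose wells.

**Decision.** Candidates causing dose-dependent cell loss or caspase activation beyond the cutoffs in galactose will be withheld, even if unremarkable in glucose.

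**Validation.** Predictive accuracy is not established, so the remaining six archived oligos will test our cutoffs. Passing will not exclude immune-mediated injury or mouse-specific RNA off-targets.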